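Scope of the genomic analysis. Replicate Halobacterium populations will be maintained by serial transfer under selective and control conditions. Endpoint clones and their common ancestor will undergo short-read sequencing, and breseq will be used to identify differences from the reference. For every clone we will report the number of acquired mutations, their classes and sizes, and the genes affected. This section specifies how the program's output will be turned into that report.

A direct transcription of the output would risk reporting kilobase-scale insertions as tiny duplications. In Halobacterium, breseq can represent an entire insertion sequence solely by the short target duplicated at its arrival, without naming an element. Because slippage also generates short duplications, the call does not establish the structure.

After ancestral variants are excluded, all 1→2 duplications of approximately 8–11 bp will therefore be classed as probable insertions, whichever replicon carries them.

Each such locus will be amplified with flanking primers in a 50 μl reaction containing AmpliTaq Gold 360 Master Mix and GC enhancer. A 10 μl sample will be sized on 1% agarose against the reference prediction. Purified product will be Sanger-sequenced to identify the element and its flanking repeat, with incompletely read inserts of several kilobases noted as partly resolved.

The report will count a flagged call as a tandem duplication only when sequence runs through both adjacent copies and both unique flanks. All other flagged calls will be tabulated as confirmed or probable insertions.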